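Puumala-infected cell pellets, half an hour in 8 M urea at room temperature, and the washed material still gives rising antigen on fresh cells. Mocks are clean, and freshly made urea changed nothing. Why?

Most likely urea alone isn't enough. Strong denaturant though it is, 8 M urea for half an hour at room temperature can leave hantavirus-infected cells infectious, even as a monolayer. Rising antigen means live virus, so keep these samples contained and tell biosafety if any have left.

Pellets can make it worse:

- Clumps can shield their centres. Disperse the pellet before adding urea, then mix throughout.
- Wet pellets dilute the urea. Drain them and add at least ten volumes.

If you need to keep urea, compare your current preparation with a small, fully dispersed pellet in excess urea. If only the latter is negative, that points to access, dilution or load. Otherwise, I'd switch to 2 to 4% SDS at 95°C for 10 minutes, without urea, which carbamylates proteins when hot. SP3 or S-Trap cleanup makes that suitable for proteomics.

Don't skip the heat, since unheated 1% SDS also leaves hantavirus-infected cells infectious. If you can't heat, try 0.5% NP-40 for 30 minutes, without substituting Triton. Although milder, it can inactivate hantavirus-infected monolayers, but that may not hold for Puumala pellets.

Validate your choice on your largest infected pellet, because free virus can be easier to kill. Use a low-dose spike into cleaned-up mock lysate to show you could detect survivors, and several weeks of passaging, since Puumala grows slowly.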